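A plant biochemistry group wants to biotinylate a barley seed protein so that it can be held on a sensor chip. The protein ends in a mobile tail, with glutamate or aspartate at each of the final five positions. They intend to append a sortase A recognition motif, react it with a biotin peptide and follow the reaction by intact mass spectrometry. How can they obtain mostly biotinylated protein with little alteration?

Each protein molecule is unreacted, ligated or hydrolyzed. If these forms ionize similarly, their deconvoluted areas S, P and H, each including its solvent adducts, track their amounts. The ligated fraction is therefore P / (S + P + H).

P grows only after sortase engages the motif. Engagement requires access, which a mobile tail provides, but it also depends on neighboring residues. An acidic run directly ahead of the motif can slow the reaction enough that S persists for hours.

It follows that the run and the motif should be separated. Insert one glycine between them, keeping the usual glycine after the motif, and allow around four hours for high conversion. If speed outweighs native sequence, ten residues of glycine and serine can shorten this to roughly half an hour.

These estimates assume heptamutant enzyme and a large partner excess, and their basis is limited. Measure the fraction half-hourly for four hours at room temperature with the intended biotin peptide concentration. Harvest at the plateau, then check the product against unmodified barley protein by spectroscopy.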